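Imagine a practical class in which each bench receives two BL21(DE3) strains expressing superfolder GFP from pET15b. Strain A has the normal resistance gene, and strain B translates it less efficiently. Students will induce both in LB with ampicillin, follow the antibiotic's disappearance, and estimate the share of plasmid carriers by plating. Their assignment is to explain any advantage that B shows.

**1. Most students would credit B's longer-lasting ampicillin. What is wrong with that inference?**

One genetic change can have two effects without either causing the other. B does preserve the drug, but its retention advantage is about as large without it. In either broth, expect almost all B cells and around half of A cells to be carriers after six hours of induction.

**2. What should each bench do to test the explanation?**

Grow both strains with and without ampicillin, each induced and uninduced. Plate six hours after induction and again next day, dividing selective counts by plain counts. Use 100 µg/mL for A and 20 µg/mL for B in selective broth and agar, because A's plates would kill B's carriers. Then compare B minus A between the two broths.

**3. What conclusion earns full marks?**

A reduced difference without ampicillin would show that selection contributes. Given the expected similar differences, students may suggest that making less enzyme eases the cells' burden, provided they call this unproven. They should conclude that selection in the induced culture does not cause B's advantage.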